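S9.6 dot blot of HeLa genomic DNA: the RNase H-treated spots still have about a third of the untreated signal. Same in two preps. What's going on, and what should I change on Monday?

My best bet is double-stranded RNA in your preps. S9.6 binds it and RNase H leaves it intact, which would give a reproducible residue. Incomplete digestion comes next, followed by nonspecific background from heavy loading.

On Monday, I would do this:

1. Fragment one prep with restriction enzymes, since viscous DNA digests and spots unevenly.
2. Split it into mock, RNase H, RNase III plus T1, and all three enzymes. RNase III removes double-stranded RNA and T1 cuts single-stranded RNA. Avoid RNase A, which attacks hybrids in low salt.
3. Use about 5 U of RNase H per µg for two hours at 37 °C in its own buffer, and add an overnight digest with fresh enzyme.
4. Clean up all samples, requantify, and spot 200, 100 and 50 ng. Use a duplicate membrane with anti-dsDNA to check loading.

If RNase III and T1 remove the residue, make that pretreatment routine. If only the overnight digest does, you were underdigesting. If it survives everything, load less, dilute the antibody further and check a secondary-only blot.

Include a synthetic hybrid if you can, to confirm that RNase H destroys it and the pretreatment spares it. Keep exposures unsaturated too, because clipping the untreated spots inflates the apparent residue. Should some background remain, report only the RNase H-sensitive signal.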